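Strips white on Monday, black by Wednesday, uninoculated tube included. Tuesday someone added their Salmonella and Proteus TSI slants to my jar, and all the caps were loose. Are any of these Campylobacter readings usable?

No, none of Wednesday's H2S readings are usable, because the black strip in the uninoculated tube shows that they could darken without any Campylobacter. Almost certainly the Salmonella and Proteus released H2S, which spread through the jar and under the loose caps. Monday's white strips only count as negatives if the tubes had already completed their full incubation, with good growth and a blackened positive control recorded that day.

I'd set the test up again as follows:

1. Go back to the original plates or frozen stocks and grow fresh 48-hour cultures. Putting new strips in the old tubes won't rescue the run, since the medium may have absorbed sulphide.
2. Wash and air the jar, and use fresh medium, a new gas sachet and strips that were never in it.
3. Inoculate heavily and evenly, and hang the strips clear of the medium. Keep the caps loose, as the cultures need the microaerobic atmosphere.
4. Include a known positive, a known negative and an uninoculated tube. Strongly positive Campylobacter can also darken neighbouring strips, so put the positive control in its own jar if you can.
5. Incubate at 37 °C for your method's usual period, commonly three to five days. If you're biotyping C. fetus venerealis in cysteine medium, allow five before calling a negative, since some biovar intermedius isolates still leave the strip white at three. Accept the results only if the cultures have grown, the positive has blackened and both negative controls are white.

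If the blank darkens again, incubate an uninoculated tube with a strip in a separate container. A strip that stays white there points to gas from neighbouring cultures, so split the isolates into smaller groups or individual gas pouches. If it darkens alone, check the medium for contamination and try a new batch.

Any other tests from that jar are worth repeating too, since it was opened and shared with fast-growing organisms. Label it "H2S test, do not add cultures", and tell the owner of the slants that TSI needs incubating in air, so their results may need repeating as well.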